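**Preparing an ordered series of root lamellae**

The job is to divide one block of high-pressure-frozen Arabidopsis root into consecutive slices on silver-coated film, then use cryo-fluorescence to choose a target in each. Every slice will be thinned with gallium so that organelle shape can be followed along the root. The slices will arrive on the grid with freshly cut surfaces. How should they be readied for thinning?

**What to notice.** Freshly cut slices have bare tops and roughly milled leading faces. Platinum laid on such a face is uneven and has gaps, which probably encourage curtains, the streaks that follow the beam. A low-current polish with the top still bare does not reduce curtains enough, and choosing targets by fluorescence does nothing to change those surfaces.

**Remedy.** Unless your present coating already yields continuous platinum and smooth lamellae, try all three operations below. Together they give these root sections an intact protective layer with minimal curtaining. The settings suit slices around 5 µm thick.

1. Orient the grid perpendicular to the gas injector and cap the tops with organometallic platinum for 20 seconds.
2. Turn the grid perpendicular to the ion beam. Run a cleaning cross-section on each leading face, using 30 kV, 1 nA and a z-depth of 4 µm.
3. Restore the 10° milling angle, give the faces a 60-second coat, and begin thinning.

**Verification.** Success differs among laboratories, so test this before committing a series in which every slice matters. Put about six slices from a spare block on one grid. Polish half at 1 nA, cap the entire grid, and polish the other half with identical settings. Alternate the groups along the series so that root position does not track treatment. Coat and thin them alike, then rate platinum gaps and curtains by cryo-TEM without knowing which is which. This shows whether having the cap on during polishing makes a difference.

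**Action.**

- Where both sets curtain to the same degree, inspect the face coat, look for contamination and assess the sample.
- Where both sets are smooth, cap and polish in whichever order suits the session.
- Where the set capped first is smoother, run the full series in that order.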